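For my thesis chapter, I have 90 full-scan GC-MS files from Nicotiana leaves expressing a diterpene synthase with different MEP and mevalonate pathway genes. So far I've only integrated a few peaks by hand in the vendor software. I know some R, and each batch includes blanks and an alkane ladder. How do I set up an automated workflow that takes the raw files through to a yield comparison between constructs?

I'd build a targeted R script that integrates a fixed list of compounds, since a yield comparison doesn't need every peak.

1. Export to centroided mzML with ProteoWizard's msconvert, or to netCDF with the vendor software.
2. Make a sample sheet listing file, construct, plant, batch, tissue mass, dilution and internal standard amount.
3. Convert retention times to linear retention indices using each batch's ladder.
4. Inspect a few high producers and controls in AMDIS, then list each product's index, one quantifier ion and two qualifiers. In N. benthamiana, HMGR (especially truncated) can raise a host compound sharing m/z 272, 257, 122 and 107 with taxadiene, about 0.1 minute earlier on HP-5ms. If your product elutes there, also extract 218, 203, 175 and 147 to spot it, and check leaves expressing HMGR alone. Rerun merged peaks with better separation or report them as undetermined.
5. Read files with xcms and integrate extracted ion chromatograms with baseline subtraction, starting at ±0.3 m/z and ±10 index units, narrowed to exclude neighbouring peaks.
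6. Plot every integration into one PDF, flagging saturation, wrong ion ratios and signal in blanks. Check against your manual integrations before running all 90.
7. Divide by internal standard area and tissue mass, then calibrate against an authentic standard. Without one, report relative yields. If you had no internal standard, use area per gram and compare within batches.
8. Fit log yield with construct and batch as fixed effects, adding a random plant effect in lme4 if plants contributed several samples. Use emmeans for fold changes against synthase alone, with confidence intervals.

Tabulate construct against batch first, because batches need a shared construct to be comparable. To search for unexpected side products as well, use MS-DIAL or eRah for deconvolution.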